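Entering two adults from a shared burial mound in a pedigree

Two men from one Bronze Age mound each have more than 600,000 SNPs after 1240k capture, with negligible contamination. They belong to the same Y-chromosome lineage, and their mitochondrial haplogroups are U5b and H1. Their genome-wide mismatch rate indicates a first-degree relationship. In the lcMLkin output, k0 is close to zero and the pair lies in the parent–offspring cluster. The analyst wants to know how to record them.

Record the men as father and son, in successive generations. The usual reading of k0, the fraction of the genome with no allele identical by descent, holds here.

That statistic causes trouble when an overestimate moves a parent and child into the sibling cluster, which can happen even above 500,000 SNPs per person. Where sex, age and uniparental markers permit both relationships, shared segments and windowed mismatch rates should routinely be examined first. These men, however, carry different mitochondrial haplogroups. They had different mothers and cannot be full brothers. Father and son is the only first-degree option, and both k0 and the Y lineage agree with it, so no chromosome scan is needed to choose.

Next, use their relatives to work out which man is the father. Barring inbreeding, the son is related to his mother's family and the father is not. Adult ages at death cannot decide this, so leave the direction open if no relative is informative. Finish with the normal check that the tree fits each man's relatedness to the other burials.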